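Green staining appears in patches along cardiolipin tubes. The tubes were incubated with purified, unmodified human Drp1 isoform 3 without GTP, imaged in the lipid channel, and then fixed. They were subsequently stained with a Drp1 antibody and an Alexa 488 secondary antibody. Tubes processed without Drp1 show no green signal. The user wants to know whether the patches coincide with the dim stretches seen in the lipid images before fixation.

These images arise when Drp1 assembles on parts of a tube and narrows them. A narrower stretch holds less membrane per unit length and looks dimmer, and antibodies later mark where the protein sits.

Alexa 488 is a concern when it is coupled to Drp1's own cysteines before the reaction. It can then eliminate lipid-stimulated GTPase activity, while admixed unlabeled protein masks the defect. Such conjugates need binding and activity tests on their own, particularly because labs report mixed results.

In this experiment, all the Drp1 was unmodified while it assembled, and the dye arrived on an antibody after fixation. It could not have altered the constrictions already recorded, so proceed with ordinary colocalization.

1. Align the lipid and antibody images, and subtract the background.
2. Draw intensity profiles along each tube in both channels.
3. Compare the green signal in dim stretches with that in neighboring bright stretches.
4. Check that the pattern holds in an independent preparation.

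Consistent green enrichment over dim stretches supports placing Drp1 at the constrictions.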